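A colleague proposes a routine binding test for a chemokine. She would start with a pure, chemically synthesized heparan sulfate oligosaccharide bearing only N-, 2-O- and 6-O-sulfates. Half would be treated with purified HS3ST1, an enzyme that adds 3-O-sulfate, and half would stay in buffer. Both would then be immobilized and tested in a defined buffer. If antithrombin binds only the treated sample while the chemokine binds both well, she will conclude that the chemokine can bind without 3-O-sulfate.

A hurried review would reject a sound conclusion by assuming that her antithrombin-negative sample could conceal 3-O-sulfate.

That concern belongs to experiments in which someone tries to remove the modification from biological material and relies on indirect checks. In human HCT-116 cells, for example, knocking out HS3ST1 brings antithrombin staining to background while most of the 3-O-sulfated heparan sulfate measured by mass spectrometry remains. This happens even though qPCR detects no other enzyme for the reaction.

Her untreated oligosaccharide is synthesized without any 3-O-sulfate. It never encounters cells, serum or a sulfotransferase, so there is no earlier pool to survive and nothing to supply a new one. Her evidence for absence is the defined composition of the starting material. Antithrombin merely shows that the enzyme created binding sites in the other half.

Good chemokine binding to the untreated sample would thus show directly that this interaction can occur without the modification. She should run the test as designed and, given that result, report that binding to this oligosaccharide does not require 3-O-sulfate.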